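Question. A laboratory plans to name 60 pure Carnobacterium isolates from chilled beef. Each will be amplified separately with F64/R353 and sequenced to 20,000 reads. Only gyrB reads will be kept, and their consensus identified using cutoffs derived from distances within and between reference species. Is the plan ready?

Model answer. Strain variation might seem to threaten identification, but the cutoffs already allow for it. More striking is that material is discarded before the answer is read, which can erase real signal, as when spinning down a small vesicle preparation removes nearly all its fluorescence, probably through poor recovery.

Here the paralogue parE will indeed supply 70–95% of the reads. In a mixed community, dropping it would undercount Carnobacterium severalfold, so abundance estimates must sum both genes.

However, each library contains one isolate, and only its name is wanted. Even a 95% loss leaves about 1,000 gyrB reads, ample for a consensus, and removing parE changes none of their bases. The laboratory should proceed as written and name each isolate from its gyrB sequence.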